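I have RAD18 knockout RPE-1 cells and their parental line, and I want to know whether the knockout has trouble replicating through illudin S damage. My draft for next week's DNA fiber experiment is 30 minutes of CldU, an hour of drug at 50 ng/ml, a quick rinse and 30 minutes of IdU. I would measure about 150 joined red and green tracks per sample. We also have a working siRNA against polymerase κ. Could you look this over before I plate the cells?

Add about three hours in drug-free medium between the rinse and the IdU. Illudin S needs metabolic activation, which probably explains why its effect on replication builds for hours after washout. Labeling immediately could make a defective knockout look normal, and avoiding that is worth losing the joined tracks.

1. Give 25 µM CldU for 30 minutes, then wash.
2. Treat with 50 ng/ml illudin S for one hour.
3. Wash, and leave for three hours without drug or label.
4. Give 250 µM IdU for 30 minutes, rinse in cold PBS and harvest.

Measure each color separately, since neighboring tracks may now come from different forks. For each sample, compare the distributions and divide median IdU length by median CldU length.

Put both lines through the same schedule with vehicle, where ratios should be near one. Treated parental cells may also stay there, so use polymerase κ depletion to confirm that the drug worked.

The timing rests on limited fibroblast evidence. In RPE-1, pilot waits of zero, one and three hours, and keep the shortest that clearly separates depleted from parental cells.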